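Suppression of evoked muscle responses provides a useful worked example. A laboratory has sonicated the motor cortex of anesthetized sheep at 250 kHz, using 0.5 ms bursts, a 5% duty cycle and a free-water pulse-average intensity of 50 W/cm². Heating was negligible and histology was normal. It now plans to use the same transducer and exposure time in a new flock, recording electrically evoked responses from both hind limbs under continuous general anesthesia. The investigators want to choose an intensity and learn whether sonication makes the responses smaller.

Muscle recordings reflect both the action of ultrasound on the brain and any reaction the animal makes to being sonicated. That second contribution matters when a protocol moves into awake sheep, which may shake their heads or move abruptly at intensities that cause no tissue damage. Such animals need brief individual tests, often ending at about a third of the original intensity.

Here the new flock is under general anesthesia throughout. There is no awake reaction to accommodate, and the earlier safety work was done in the same state with the same exposure. The laboratory should keep its established intensity and proceed as usual.

1. Verify the free-water output with a hydrophone, so that the exposure matches the one already assessed.
2. Estimate in situ pulse-average intensity by multiplying by skull transmission, about 0.26 for sheep at this frequency. This gives 50 × 0.26 = 13 W/cm². Multiplying by the duty cycle gives a temporal average of 0.65 W/cm². Both values are approximate because skulls vary.
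3. Stabilize anesthetic depth and body temperature, since either can alter evoked responses. Couple the transducer to the scalp and aim it at the motor cortex.
4. Record a baseline from both hind limbs, holding the electrical stimulus constant.
5. Deliver on-target, off-target and no-ultrasound runs in random order. Use the same intensity at both sites, and allow responses to return to baseline between runs.
6. Average response amplitudes before, during and after sonication. Calculate percentage change as 100 × (amplitude − baseline) / baseline.
7. Compare conditions within each sheep. A reversible decrease in the limb opposite the target, absent from controls, supports suppression.

Cutting the intensity by two thirds would solve no problem in this design and might make an effect harder to detect. Tolerance would need its own assessment if these sheep were later sonicated awake.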